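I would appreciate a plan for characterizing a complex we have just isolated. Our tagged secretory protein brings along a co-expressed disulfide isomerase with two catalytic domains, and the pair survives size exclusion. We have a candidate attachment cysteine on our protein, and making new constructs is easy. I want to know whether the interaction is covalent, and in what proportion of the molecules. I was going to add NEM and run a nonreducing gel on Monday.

Run that gel, but expect it to give only a minimum. An isomerase bonds to its partner through the first cysteine of an active site, and the second can reverse the reaction. This resolving cysteine seems able to remain buried during NEM treatment and then break the bond as the complex unfolds. Linkage can read severalfold low, and more NEM or time will not reveal the error.

1. Establish the molar ratio of the purified partners on a reducing gel, allowing for their sizes. This is your benchmark for association.
2. Make the decisive controls by changing each resolving cysteine to alanine in separate constructs. Purify these complexes as before. If your protein folds poorly, co-express another isomerase that does not co-purify.
3. Treat wild type and mutants in parallel with 20 mM NEM for 10 minutes at room temperature. Split into nonreducing and reducing SDS buffers and heat at 95°C for 5 minutes.
4. At equal loading, calculate the apparent linked fraction as 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).
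5. Look for wild-type linkage well below the benchmark and a sharp increase in one mutant. Require that mutant complex to migrate like wild type, as altering the wrong site can trap something unnatural.
6. Mutate your candidate attachment cysteine. If the protein stays stable but loses the isomerase, association probably depends on the disulfide.
7. Present the stoichiometry, the wild-type lower bound and the mutant value together. The mutant can stabilize a transient bond, so it does not measure exact native occupancy.

While you await the constructs, try acid quenching followed by denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat immediately. Neither is established as quantitative, so a weak adduct band would still not prove noncovalent binding. The burial explanation itself rests on trapping and mutagenesis in a narrow set of complexes, which is why your own controls matter.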